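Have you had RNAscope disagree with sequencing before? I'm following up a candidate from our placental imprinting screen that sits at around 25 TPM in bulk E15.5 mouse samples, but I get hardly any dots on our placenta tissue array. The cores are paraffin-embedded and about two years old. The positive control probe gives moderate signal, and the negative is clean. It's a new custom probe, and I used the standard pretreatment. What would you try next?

My best bet is under-retrieved or partly degraded RNA, since 25 TPM should usually be detectable. Run your probe on freshly cut, whole sections of a recent E15.5 placenta, fixed in 10% neutral buffered formalin for 16 to 32 hours. Alongside, try fresh array sections with 15 versus 30 minutes of retrieval, keeping Protease Plus at 30 minutes. Include Polr2a, because abundant controls can hide RNA loss.

If only the whole section works, check where the signal lies. Widespread dots point to the array's preservation, while signal confined to decidua, junctional zone or yolk sac suggests your cores missed the expressing cells.

If both fail with good controls, ask ACD to compare the probe's target region with your read coverage, and redesign if placenta skips those exons. RT-qPCR on dissected layers is a useful fallback.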